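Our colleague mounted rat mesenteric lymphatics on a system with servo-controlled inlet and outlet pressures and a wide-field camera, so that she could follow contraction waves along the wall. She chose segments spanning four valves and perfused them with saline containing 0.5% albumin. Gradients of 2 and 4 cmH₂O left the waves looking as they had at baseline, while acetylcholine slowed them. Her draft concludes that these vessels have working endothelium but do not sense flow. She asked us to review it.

The conclusion goes beyond the recordings. Servo control fixes the pressure difference, but flow still equals that difference divided by the combined resistance of pipettes and vessel. Healthy segments with three or four valves rarely show inhibition in this range, probably because shear stays too low. Responding to acetylcholine does not guarantee responding to flow.

She should first run two-valve segments in the same solution. Most should slow, to around half their starting frequency. For wave mapping, where length matters, she should fill the lines, pipettes and lumen with albumin saline containing 1 mM L-arginine. This nitric oxide precursor allows most long segments to respond, and the paper should describe those responses as enhanced.

Any claim about nitric oxide needs a separate set of unsupplemented two-valve vessels, tested before and after 100 µM L-NAME in the bath for 20–30 minutes. Arginine competes with the inhibitor and often overrides it.

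This advice rests on limited evidence without direct shear measurements. A pilot with wider pipettes or larger gradients would show whether her system can manage without arginine.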